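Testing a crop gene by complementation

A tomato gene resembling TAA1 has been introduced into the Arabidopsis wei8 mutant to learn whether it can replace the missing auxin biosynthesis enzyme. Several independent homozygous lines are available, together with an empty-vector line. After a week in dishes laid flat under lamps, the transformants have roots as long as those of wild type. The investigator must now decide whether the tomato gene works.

The usual practice is to accept wild-type root length as proof of rescue, but untransformed wei8 grows almost normally in such dishes. An inactive construct could therefore pass.

A useful test needs conditions in which the recipient fails. Sow the transformants beside wild type, wei8 and the empty-vector line on replicate plates. After stratification and two hours of light, hold the plates vertically at about 22°C for three days in the dark, followed by four under continuous illumination. Uncomplemented roots should now stray markedly from the vertical and lose meristem organization.

Photograph them in place and divide the depth each tip has reached below the root base by the root's full length. Then count degenerated meristems in confocal images of propidium iodide-stained tips. Rescue moves the ratio toward the wild-type value and reduces degeneration relative to the empty-vector line.

Support for this enhancement is largely pictorial and from a single laboratory, so measure it in your own controls. If wei8 remains healthy, try other combinations of orientation and lighting before judging the construct, and report the combination used.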